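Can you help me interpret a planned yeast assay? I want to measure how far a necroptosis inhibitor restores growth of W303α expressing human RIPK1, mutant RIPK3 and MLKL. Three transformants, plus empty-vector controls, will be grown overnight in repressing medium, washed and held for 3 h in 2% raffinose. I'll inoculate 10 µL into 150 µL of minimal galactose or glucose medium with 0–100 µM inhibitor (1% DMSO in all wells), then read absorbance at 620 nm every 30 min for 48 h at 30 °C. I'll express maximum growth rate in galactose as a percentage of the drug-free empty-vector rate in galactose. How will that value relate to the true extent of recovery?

Let's follow what happens in a well. Galactose induces the necroptosis proteins, growth slows, and an effective inhibitor brings the rate back towards that of empty-vector cells. Our reference shares the same sugar and DMSO concentration, so those effects are accounted for.

Could carryover give us growth that mimics rescue? Washing and three hours in raffinose remove glucose and relieve repression. We transfer about 0.125% raffinose, which does not appreciably repress galactose induction. Any growth before the proteins accumulate should be brief and will also appear in the drug-free wells.

Could cells that escape expression take over and set the maximum rate? They would need to reach a substantial density within 48 hours. Repressing the precultures keeps them rare, and growth in minimal galactose is slow, so this is unlikely to dominate. We would recognise it as late, erratic outgrowth, including without drug.

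Finally, the inhibitor might itself slow yeast near 100 µM, masking some rescue. We have no particular reason to expect a large effect, and the drug-treated empty-vector and glucose wells will show whether it occurs.

So we can read the value as a fair measure of how closely growth rate returns to normal, with 100% meaning full restoration. Its baseline is the untreated expressing strain, which may be above zero. If that strain gives 20% and a treated culture gives 60%, for example, we have restored growth to 60% of normal and recovered half of the deficit.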